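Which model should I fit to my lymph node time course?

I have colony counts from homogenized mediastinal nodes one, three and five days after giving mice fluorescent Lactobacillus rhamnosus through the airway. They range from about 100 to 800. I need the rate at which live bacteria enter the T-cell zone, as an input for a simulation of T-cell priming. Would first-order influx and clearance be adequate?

Best answer: Your counts are all within the range that bacteria on the capsule and in attached lymphatics can produce by themselves. Entry could be near zero, however well the curve fits.

Before modeling, collect additional, untrimmed nodes at every time point. Section at several depths, stain for CD3 and B220, and scan the sections whole. Sort every intact bacterium into surrounding tissue, capsule or subcapsular sinus, B-cell zone or T-cell zone. Base the model on those per-mouse counts, with a separate peripheral pool, and keep parallel cultures as your evidence of viability.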